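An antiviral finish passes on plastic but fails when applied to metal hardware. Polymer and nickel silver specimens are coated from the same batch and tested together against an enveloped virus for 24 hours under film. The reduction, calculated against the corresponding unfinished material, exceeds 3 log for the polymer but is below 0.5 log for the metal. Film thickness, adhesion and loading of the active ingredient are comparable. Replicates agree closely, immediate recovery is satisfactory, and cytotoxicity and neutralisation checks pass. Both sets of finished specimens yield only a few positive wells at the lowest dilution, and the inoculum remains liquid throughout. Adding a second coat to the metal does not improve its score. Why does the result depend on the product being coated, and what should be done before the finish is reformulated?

The likeliest explanation is that the unfinished metal is itself antiviral. Nickel silver is a copper, nickel and zinc alloy, typically about 60% copper, and such alloys can inactivate enveloped viruses well within 24 hours. The score is the difference between unfinished and finished specimens, so if the bare metal has already brought the virus close to the detection limit, there is almost nothing left to measure.

Both finished materials give the same nearly negative result, which suggests that the finish works on both. A second coat cannot improve a score that is limited by the control. Before reformulating, I would do the following:

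1. Compare the absolute titres for all four groups with time-zero recovery and the detection limit. High recovery from bare polymer and very little from bare nickel silver would confirm the explanation, using data already in hand.
2. Check the control against the method's validity criteria. If it lost too much virus, report the metal test as invalid or inconclusive, because it could not have demonstrated a 3 log reduction.
3. Repeat with at least three sterile plastic dishes, inoculated, covered and incubated alongside the nickel silver and polymer. Loss on plastic is natural decay, and further loss on bare metal is the metal's contribution. Finished and unfinished stainless steel can show whether the finish works on another metal, provided the bare steel stays close to plastic. Even steel may cut recovery of some enveloped viruses over 24 hours of wet contact.
4. Include nickel silver coated with the same finish minus the active ingredient. Good survival on this blank, with little on the complete finish, attributes the effect to the active. Poor survival on both suggests copper release through the film or an active binder.
5. Add shorter contact times, such as 5, 15, 30 and 120 minutes, to find a window in which the bare alloy stays close to plastic. An uncovered drop recovered as soon as it dries is also worth trying, although copper alloys often remain active on drying. A higher inoculum titre also widens the measurable range.

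Agree any substitute control with the customer or certifying body first, and report reductions against both plastic and the bare alloy. Label the plastic comparison as a departure from the standard that measures the whole article, metal included. The finished hardware may be strongly antiviral without outperforming bare nickel silver. Reformulation is justified only if the finish underperforms against a control that retains virus.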